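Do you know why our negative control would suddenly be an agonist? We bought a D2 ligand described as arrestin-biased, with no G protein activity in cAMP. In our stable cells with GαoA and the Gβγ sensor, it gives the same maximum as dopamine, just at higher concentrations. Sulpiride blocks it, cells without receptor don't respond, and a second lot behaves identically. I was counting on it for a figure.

Most likely it is a weak G protein partial agonist, and your assay has enough receptor reserve to make it look full. Stable lines often express heavily, and D2 couples very efficiently to GαoA, so efficacy missed in cAMP can saturate this sensor. Your controls already indicate a real D2 response.

This varies between labs, so check with aripiprazole: if that weak agonist also matches dopamine, your plateaus cannot rank efficacy. Then transfect parental cells with decreasing receptor DNA over a 10- to 100-fold range, or partially inactivate receptors with phenoxybenzamine. Your ligand's maximum should fall before dopamine's does. If it keeps pace, it may prefer Go, so compare Gαi1 or Gαi2, remembering that weaker coupling alone can lower its plateau there.

For the figure, use vehicle and dopamine plus sulpiride as negative controls. Show this ligand as a test compound, and only call it biased if its operational model log(τ/KA), minus dopamine's to cancel amplification, differs significantly between matched arrestin and G protein assays.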